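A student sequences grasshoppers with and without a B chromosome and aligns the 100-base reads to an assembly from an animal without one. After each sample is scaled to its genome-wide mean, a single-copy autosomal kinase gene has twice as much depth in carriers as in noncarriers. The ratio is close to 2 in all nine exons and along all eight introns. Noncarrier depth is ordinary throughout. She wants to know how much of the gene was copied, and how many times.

**1. When does coverage give a misleading picture of an extra gene copy?**

It misleads when the copy's introns have diverged so far that short reads from them no longer align. Only the conserved exons then gain depth, and a complete duplicate resembles an intronless retrocopy. Separating those cases takes structural evidence, such as long reads aligned once with a genomic aligner and again with a splice-aware one.

**2. Could that be affecting this kinase gene?**

No. Its introns have gained as much depth as its exons, so the extra intronic reads exist and are aligning. A retrocopy would supply no such reads, and heavily diverged introns would pull the intron ratio toward one. The student can take the coverage at face value and needs no long reads to establish that the introns were copied.

**3. What should she report?**

For a single-copy diploid locus with a carrier-to-noncarrier ratio R, the number of extra copies is about 2R − 2. Normal noncarrier depth means that a weak denominator is not inflating R. She should report about two extra copies spanning the gene, introns included.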